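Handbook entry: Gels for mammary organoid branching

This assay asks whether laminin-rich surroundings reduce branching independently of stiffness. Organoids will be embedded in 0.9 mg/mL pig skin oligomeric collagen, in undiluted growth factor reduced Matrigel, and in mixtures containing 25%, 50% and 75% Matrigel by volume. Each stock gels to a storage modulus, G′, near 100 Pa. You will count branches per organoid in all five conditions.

Branch counts arise from cells meeting ligands and stiffness together, and mixing changes both.

1. Choose an acceptable G′ difference beforehand, because a non-significant difference does not establish a match.
2. Measure both pure gels and the 50% and 75% mixtures on a rheometer. These two mixtures set softer than pure collagen, for reasons still unsettled.
3. Measure the 25% mixture too. It shows no clear softening, but a modest drop remains possible.
4. Accept only gels within your margin. Otherwise, reformulate and remeasure, or report stiffness as a confound, since it could account for altered branching.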